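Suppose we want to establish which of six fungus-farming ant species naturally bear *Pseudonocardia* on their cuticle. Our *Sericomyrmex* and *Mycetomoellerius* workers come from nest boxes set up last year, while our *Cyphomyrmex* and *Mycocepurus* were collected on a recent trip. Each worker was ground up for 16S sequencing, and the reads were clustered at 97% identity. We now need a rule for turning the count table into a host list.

Listing every positive species could overstate the host range. Consider how reads arise:

Total = native cuticular + laboratory-acquired cuticular + internal + background.

Only the first term matters. Blanks reveal background alone, and 97% clustering merges gut and cuticular strains. Preserving ants at collection removes the second term, while dissecting off the propleural plates removes the third. The retention of native strains by captive *Acromyrmex* cannot justify dropping the second term for other genera.

Hence, code presence from consistently positive field plates and absence from adequately sampled negative ones. Our six species remain unknown.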